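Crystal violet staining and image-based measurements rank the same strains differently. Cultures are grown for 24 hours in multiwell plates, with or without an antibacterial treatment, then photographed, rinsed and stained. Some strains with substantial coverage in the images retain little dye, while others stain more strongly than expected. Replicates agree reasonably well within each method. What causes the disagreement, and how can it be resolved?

Most likely, the methods measure different things. Images taken before rinsing record everything covering the bottom, attached or not, whereas crystal violet measures cells and matrix that survive rinsing anywhere in the well. Good replication suggests systematic differences between strains.

- High coverage with little dye usually means settled cells, debris or fragile biofilm has washed away. Measure coverage after gentle, standardised rinsing.
- Strong staining with low coverage often means a ring on the wall, outside the image. Look before dissolving the dye, and score rings separately.
- Thick or matrix-rich patches bind more dye per unit area. Background-corrected integrated optical density captures thickness better than coverage does.

To distinguish these, take a few discordant strains, treated and untreated, and photograph the same wells before rinsing, after rinsing and after staining. Rinse twice with buffer, stain with 0.1% crystal violet for 15 minutes, wash, dry and dissolve in 30% acetic acid. Include medium-only blanks and dilute samples that exceed the reader's linear range. If the treatment is a lytic phage, also treat a mutant unable to make matrix, since lysis may clump even these cells into large aggregates that should be scored separately from biofilm.

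If the rankings converge after rinsing, loose material was responsible. If they still differ without a ring, use confocal imaging to check thickness and matrix. Report coverage and retained biomass separately, and use viable counts of resuspended biofilm for any claim about killing, since both methods also detect dead cells.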